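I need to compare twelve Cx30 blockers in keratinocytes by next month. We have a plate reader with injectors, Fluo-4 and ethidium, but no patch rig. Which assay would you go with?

I'd rank them by ethidium uptake, then confirm the best three or four with Fluo-4. Cx30 hemichannels pass ethidium, and uptake is easier to interpret than calcium, which also reflects store-operated entry and your compounds' effects on calcium handling.

Grow the cells to near confluence in black, clear-bottom 96-well plates, ideally with Cx30 induced for 24 hours. Wash gently twice with HEPES saline containing glucose but no calcium or magnesium, and preincubate with blocker for 15 minutes, or longer for peptides and antibodies. Inject ethidium slowly to 10 µM, keeping the blocker concentration constant. Read from the bottom at about 525 nm excitation and 605 nm emission, every minute for 20 to 30 minutes at 37 °C, and use the initial linear slope.

On every plate, include vehicle, 2 mM calcium to close the channels, and a reference blocker such as 100 µM flufenamic acid. Subtract uptake in uninduced or Cx30-negative cells, because keratinocytes have other connexins and pannexin 1. Finish with 0.1% Triton to normalize for cell number and expose quenching, and check compound fluorescence in cell-free wells.

Spend the first two days on controls alone, aiming for at least a threefold difference between open and blocked wells. Then screen all twelve at 1, 10 and 100 µM, adjusted for known potency, and run eight-point curves on the active ones in triplicate on three separate days. Keep DMSO constant and below 0.3%. Look at the wells before lysis, since detachment mimics block and toxicity mimics opening.

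If the signal is weak, try 0.2 mM EGTA or a washed endpoint read. If it stays weak, make Fluo-4 your primary assay. Load 2 to 4 µM for 40 minutes, rest the cells in roughly 60 µM calcium, inject calcium to 2 mM and integrate the response over ten minutes. Don't reuse the calcium-free saline for that rest, since too little calcium can abolish a delayed wave that supplies much of the signal in keratinocytes. This may differ with Cx30, so check a few starting concentrations with and without blocker. Leave out probenecid, which blocks pannexin 1, and use the same Cx30-negative control.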